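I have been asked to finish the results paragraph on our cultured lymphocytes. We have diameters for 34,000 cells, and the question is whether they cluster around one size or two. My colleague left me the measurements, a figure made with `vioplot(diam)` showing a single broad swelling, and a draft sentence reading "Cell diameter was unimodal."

That call uses the default smoothing, which can blur equal groups roughly 2.5 within-group standard deviations apart into one swelling. Having 34,000 cells does not protect me, and a textbook bandwidth formula won't tell me what this package actually did.

I'll run `diptest::dip.test(diam)` on the unrounded values, then redraw them with `DataVisualizations::MDplot` and a fine histogram. A small p-value with two clear peaks would overturn the draft. If nothing shows, I'll write "no evidence of multimodality" and simulate mixtures of this size to state what separation I could have caught.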